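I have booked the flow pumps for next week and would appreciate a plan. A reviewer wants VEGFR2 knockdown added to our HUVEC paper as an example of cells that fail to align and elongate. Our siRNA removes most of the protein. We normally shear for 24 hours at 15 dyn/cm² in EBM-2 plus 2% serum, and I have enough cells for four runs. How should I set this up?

Add an M199 arm, because your usual medium will probably give the reviewer normally aligned, elongated knockdown cells. HUVECs need VEGFR2 for these responses in M199, supplemented or not, but manage without it in low-serum EBM-2, although flow still activates it there.

In every run, split one donor's scrambled, VEGFR2 and Tie-2 transfections between the two bases four hours before shear. Hold serum at 2% and shear at 15 dyn/cm². Tie-2 supplies a failure control in both. Support for this contrast is limited, so test whether the knockdown effects differ between media, and report both.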